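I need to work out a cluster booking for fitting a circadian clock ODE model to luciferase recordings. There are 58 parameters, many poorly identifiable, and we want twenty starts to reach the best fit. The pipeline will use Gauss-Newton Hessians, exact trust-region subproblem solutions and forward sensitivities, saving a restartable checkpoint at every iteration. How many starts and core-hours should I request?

Losing long runs to the queue's time limit would be the usual concern, but the checkpoints dispose of it.

My estimate does depend on a routine that squeezes every bit of predicted gain out of inexact curvature. Past a certain point, such squeezing may mostly extract error, so that more careful steps bring slower real progress.

Here the exact solver would be doing that to the Gauss-Newton matrix. If I price the job on this configuration alone, I may book more hours than the clock model needs. If I assume that exactness saves iterations, I may run out before getting twenty fits.

The solver has to be settled first, then. Restricting steps to the gradient–Newton plane can give more successes per gradient evaluation than solving exactly, probably by limiting the reach of Hessian errors. Since other labs' findings are inconsistent, I'll pilot both on one set of starts, accepting runs within two negative log-likelihood units of the best from either. I'll compare accepted counts and gradient costs, and take the plane unless exact solving is clearly superior. For the chosen solver, I'll request twenty divided by its success fraction as my number of starts, multiply by its mean core-hours per start, and add a margin for the pilot's uncertainty.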